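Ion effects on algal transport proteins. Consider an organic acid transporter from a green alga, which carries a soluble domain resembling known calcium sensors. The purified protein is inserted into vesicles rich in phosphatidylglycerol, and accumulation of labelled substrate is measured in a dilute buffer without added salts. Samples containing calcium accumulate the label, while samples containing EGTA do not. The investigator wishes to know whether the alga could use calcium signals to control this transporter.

This comparison alters the bilayer as well as the protein. Anionic vesicles deprived of divalent cations at low ionic strength can stop supporting transport, so calcium rescue resembles activation. Prepare the vesicles with magnesium, and maintain about 1.5 mM free Mg²⁺ both with and without calcium, correcting for binding to EGTA. Assay a version lacking the soluble domain in parallel. A response that persists with magnesium and requires that domain supports regulation. Evidence for the artefact comes from a single carrier, so this deletion control is needed in each new system.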